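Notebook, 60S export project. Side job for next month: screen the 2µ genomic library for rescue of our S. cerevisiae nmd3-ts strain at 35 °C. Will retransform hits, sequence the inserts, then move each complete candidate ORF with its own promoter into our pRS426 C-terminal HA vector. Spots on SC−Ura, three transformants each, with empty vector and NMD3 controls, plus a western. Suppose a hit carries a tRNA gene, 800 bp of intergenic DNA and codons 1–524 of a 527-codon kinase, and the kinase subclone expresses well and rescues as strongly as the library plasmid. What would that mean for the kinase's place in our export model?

The tempting reading is that extra kinase compensates for weak Nmd3, since two different constructs would have rescued equally well. First I need to be sure what those constructs have in common.

The tRNA gene could suppress by itself, especially if the ts allele were sensitive to translation, but it stays behind when I subclone the ORF and promoter. Provided my promoter fragment stops short of it, equal rescue rules it out. A chromosomal revertant is similarly unlikely after retransformation and three independent transformants, and the empty vector covers any effect of carrying a 2µ plasmid under uracil selection.

The missing three codons look trivial, because the catalytic domain is almost certainly intact and the subclone restores them. But it restores them with HA attached. The library protein loses its last residues and probably runs on into vector sequence, while the tagged protein has those residues buried ahead of an epitope. Neither ends the way the native kinase does. A prenylation motif, a peroxisomal targeting tripeptide or any binding site needing the free carboxylate could be disabled in both, and the western would look perfectly healthy. Their agreement therefore cannot tell me that the normal protein suppresses.

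That matters for the model. A kinase released from a membrane or a partner could reach nuclear or cytoplasmic substrates it never ordinarily sees, or could interfere with the endogenous copy. I might then draw a positive regulator of export where there is really a mislocalised enzyme, or even an inhibitor being antagonised. Many proteins tolerate both changes, so ordinary dosage suppression remains quite plausible, but I'm sure these two plasmids alone can't establish it.

I would record the result as suppression by a C-terminally altered kinase and keep it out of the model for now. The one addition is the untagged, full-length gene with its own stop codon and terminator in pRS426, spotted alongside at 35 °C. If that rescues, it earns a place as a candidate dosage suppressor.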